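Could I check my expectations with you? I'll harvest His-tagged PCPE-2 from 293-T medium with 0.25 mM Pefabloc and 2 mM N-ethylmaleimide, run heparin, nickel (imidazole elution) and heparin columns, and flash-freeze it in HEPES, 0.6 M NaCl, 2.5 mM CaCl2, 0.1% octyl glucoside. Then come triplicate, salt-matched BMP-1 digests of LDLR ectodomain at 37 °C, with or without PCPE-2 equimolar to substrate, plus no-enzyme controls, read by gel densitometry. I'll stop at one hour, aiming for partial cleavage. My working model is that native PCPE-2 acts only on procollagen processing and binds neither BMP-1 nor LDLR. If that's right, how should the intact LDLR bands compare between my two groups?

The main thing to weigh is whether your preparation could inhibit BMP-1 for reasons unrelated to native PCPE-2. Pefabloc targets serine proteases and N-ethylmaleimide targets free thiols, whereas BMP-1 is a zinc metalloprotease whose structural cysteines are in disulfides. Both reagents should also be reduced to traces by three bind-and-wash columns. Imidazole and leached nickel could affect a zinc enzyme, but the final heparin step should remove nearly all of them before further dilution into the digest. A contaminating protein inhibitor would have to survive both kinds of affinity selection in amounts approaching that of the enzyme, which is unlikely with a clean preparation.

Purification could also alter PCPE-2 itself. Pefabloc can form side adducts, but 0.25 mM is modest, and the disulfide-bonded CUB and NTR domains give N-ethylmaleimide little to react with. Minor modification or freezing damage is much more likely to reduce an existing activity than to create a new affinity for BMP-1 or LDLR.

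That leaves the storage buffer. Its 0.6 M NaCl could change the cleavage rate, but you have matched salt. Octyl glucoside at 0.1% is about 3.4 mM, well below its critical micelle concentration of roughly 20 to 25 mM even before dilution. Using the complete storage buffer for your matching covers detergent and calcium too.

If your model is right, the intact LDLR bands should be equally intense with and without PCPE-2, within experimental error, and both should be weaker than the no-enzyme controls, with the same fragment pattern. Partial cleavage keeps the assay sensitive to a change in rate. A reproducibly stronger intact band with PCPE-2 would count against your model and point to an interaction with BMP-1 or LDLR, rather than being something to expect from this purification.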